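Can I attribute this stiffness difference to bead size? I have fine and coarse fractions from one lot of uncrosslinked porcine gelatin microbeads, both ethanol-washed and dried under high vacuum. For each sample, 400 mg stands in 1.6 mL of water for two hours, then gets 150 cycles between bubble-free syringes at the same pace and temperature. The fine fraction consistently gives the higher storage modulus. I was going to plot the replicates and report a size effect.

Yes, that reading is sound, and you can go ahead with your plot.

Drying history complicates this sort of measurement when powder is sheared immediately after meeting water. High vacuum makes gelatin beads slower to wet, so the early strokes probably pass before the surfaces can bond. A low modulus can then reflect delayed hydration. Your beads, however, stand in water for two hours before the first stroke. An hour is the usual allowance for removing that delay, and once beads are fully hydrated, the choice of air or vacuum drying matters little for stiffness. You have no reason to remake them.

You have also matched cycle count and excluded air, both of which strongly affect the modulus. Finer beads giving a stiffer gel under the same mixing is the expected direction.

Show the individual values with the mean and spread for each fraction, treating separately mixed samples as the replicates. Report the bead diameters, standing time and mixing conditions, and state the conclusion as a size effect for this gelatin at 150 cycles.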